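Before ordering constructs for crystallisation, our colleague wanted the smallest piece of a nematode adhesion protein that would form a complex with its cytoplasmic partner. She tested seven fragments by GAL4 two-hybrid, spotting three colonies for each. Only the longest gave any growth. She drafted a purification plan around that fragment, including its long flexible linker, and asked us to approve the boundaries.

We cannot approve them yet, because they depend on the shorter fragments being true negatives. A fragment that binds may light up only about 5–20% of co-transformants, and three picks would then miss it at least half the time. She could be discarding her best crystallisation construct.

She should grid 100 individual colonies per fragment, beginning with the longest to learn its response rate. That check matters because the evidence for sparse responses is slim. Combining colonies would lose the very number she needs.

Each colony goes onto both plasmid-selection medium and X-α-Gal medium without tryptophan, leucine, histidine and adenine, with equally large sets of both empty-vector controls. On a single day, three to five days later, she should tally blue growth among viable colonies. Fragments remain candidates if they outscore the controls by Fisher's exact test and repeat this after retransformation. A zero means only that binding went undetected, with the rate probably below 3/n.

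The final boundaries should follow pull-downs with bacterially expressed candidates, since the most frequent responder need not bind most tightly.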